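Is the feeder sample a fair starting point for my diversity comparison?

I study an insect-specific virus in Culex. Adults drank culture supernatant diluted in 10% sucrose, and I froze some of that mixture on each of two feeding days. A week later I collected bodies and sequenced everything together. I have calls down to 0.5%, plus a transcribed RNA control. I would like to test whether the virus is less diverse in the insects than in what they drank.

Yes, use the feeder samples as planned.

An input sample needs extra scrutiny when its viral RNA has been recovered from blood. Some bloodmeal batches carry many rare G>U calls that the mosquitoes lack, probably because guanine oxidizes in the blood. The input then looks too diverse, and the apparent loss after feeding is exaggerated. Your virus went from supernatant into sucrose, so that source of damage is absent. You have no reason on that account to replace the baseline or discard G>U calls, which could be real variants.

Downsample the libraries to a common depth and call each separately with identical settings. Use the transcribed RNA control to confirm that 0.5% lies above your technical background. At each site, calculate nucleotide diversity as approximately 1 − Σp², where p is each allele's frequency, and average over positions adequately covered in all samples. Then compare every body with the mixture from its own feeding day, and report the differences along with their spread among insects.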